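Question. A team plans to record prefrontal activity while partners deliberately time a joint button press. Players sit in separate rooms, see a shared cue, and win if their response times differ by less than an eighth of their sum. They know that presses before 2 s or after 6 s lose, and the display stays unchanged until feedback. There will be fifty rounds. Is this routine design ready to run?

Model answer. Overhearing a partner's button is the usual concern, but separate rooms exclude it.

A subtler issue is whether success can come from an unintended behaviour, because those who favour that behaviour would seem to possess the intended skill. With this margin, the candidate is racing. Immediate reactions resemble each other and can win without coordination. Laboratories report mixed results, so games that accept such presses should be checked. The remedy there is to narrow fast margins smoothly and warn that speed makes the task harder, leaving formula and breakpoint unstated.

That shortcut needs immediate reactions to be eligible. Here a press at around 0.3 s always loses, and nothing signals the 2 s mark, so players have to time their presses deliberately. The team can run the design without a speed penalty, but slow presses earn wide margins, so they should check that real partners beat artificial pairings before reading wins as coordination.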